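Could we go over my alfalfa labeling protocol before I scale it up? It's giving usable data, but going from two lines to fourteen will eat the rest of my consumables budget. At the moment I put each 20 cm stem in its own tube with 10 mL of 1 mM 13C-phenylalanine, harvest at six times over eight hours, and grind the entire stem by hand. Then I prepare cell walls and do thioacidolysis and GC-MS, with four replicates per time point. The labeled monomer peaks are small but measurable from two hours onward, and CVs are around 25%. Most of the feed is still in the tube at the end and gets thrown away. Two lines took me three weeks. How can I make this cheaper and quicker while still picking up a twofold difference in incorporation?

I'd cut the feed volume and drop to two harvests, which together should save about 90% of the tracer per line.

1. Weigh a few tubes before and after feeding, then supply about 1.5 times the largest uptake. Try 2 to 3 mL in narrow tubes, keeping the cut ends submerged. Stay at 1 mM because your peaks are already small. That dose may itself speed lignification, so compare doses before calling the rates native.

2. Harvest at four and eight hours, giving 112 stems instead of 336. If your existing curves are roughly linear, eight hours alone will do for screening.

3. Keep four replicates from separate plants. At a 25% CV, that gives roughly 90% power for a twofold difference in a single comparison. Use six at one harvest if you'll test every line against a control.

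4. Process only the basal 2 cm, well rinsed, cutting every stem in the same lignifying internode. Tissue just above the cut can capture phenylalanine and leave little higher up, so grinding all 20 cm may be diluting your peaks. Alfalfa may differ, so first check where the label is strongest in consecutive 2 cm segments. Freeze-dry and bead-mill in batches.

5. Wash cell walls in the milling tubes and scale thioacidolysis down to about 2 mg, using selected ion monitoring for the small peaks.

Try this on your original two lines first to confirm that it reproduces their result. Then spread each line's replicates across days, with a reference line in every batch and unfed stems to correct for natural isotope abundance. Save full time courses for the interesting lines.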